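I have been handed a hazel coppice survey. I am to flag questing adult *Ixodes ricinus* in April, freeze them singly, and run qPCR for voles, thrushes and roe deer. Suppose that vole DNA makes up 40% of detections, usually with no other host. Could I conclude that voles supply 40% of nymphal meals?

I would be treating a leftover as a record of the latest state, yet durable parts outlast what they came from. After cisplatin, an ear cell's hair bundle can stand with no cell beneath it, inflating survival counts. Vole DNA might likewise linger from the larval meal, inflating my nymphal figure.

So I couldn't. Larval DNA can cross two molts, and since assays miss meals, a lone host may be the older one. I'll report the stage as unresolved. Findings vary between labs, so I'll check how much it matters by measuring the vole share, L, in questing nymphs. Assuming comparable cohorts and detectability, the nymphal share is about (0.40 − fL)/(1 − f). I'll vary f, the larval fraction of adult detections, widely, exclude negative shares, and keep only conclusions that hold throughout.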